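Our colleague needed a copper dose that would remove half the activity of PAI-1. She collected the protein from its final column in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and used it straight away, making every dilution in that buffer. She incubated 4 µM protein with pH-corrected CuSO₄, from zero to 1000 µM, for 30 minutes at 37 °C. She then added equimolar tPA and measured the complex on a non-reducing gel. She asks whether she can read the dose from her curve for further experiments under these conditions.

The usual approach is to keep one buffer throughout, and its flaw is that a buffer chosen to preserve PAI-1 can also shield it from copper. This happens when protein stored in 250 mM ammonium sulfate is challenged at that same strength. Halving the activity then takes over 1000 µM copper, and the salt must be lowered to reveal the response.

Her protein, however, was in 100 mM ammonium sulfate from the column onward. That is already a suitable challenge condition, so she needs no buffer exchange and can read the curve as planned.

She should subtract the background from each complex band and divide by the signal from her incubated zero-copper sample. This accounts for the activity that PAI-1 loses spontaneously in the warm. She can then plot the fractions against log copper concentration and interpolate at 0.5. A value near 150 µM would be unsurprising, but that is a rough guide and her own curve should set the dose. It applies as long as she keeps the same buffer, protein concentration, temperature and timing.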